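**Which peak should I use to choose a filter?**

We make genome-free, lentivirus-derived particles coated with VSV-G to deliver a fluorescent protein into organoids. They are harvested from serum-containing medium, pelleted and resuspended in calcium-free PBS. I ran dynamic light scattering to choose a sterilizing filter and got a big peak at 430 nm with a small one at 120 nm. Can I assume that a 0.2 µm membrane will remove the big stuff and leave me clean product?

**Best answer**

That big peak may be your product. VSV-G lentiviral vectors can stick together in neutral, calcium-free buffer once purification removes the serum proteins that disperse them. Clusters appear near 400-500 nm, and filtering can cost about half the p24 capsid protein. The evidence comes from one laboratory's vectors, so check whether your particles behave similarly.

1. Prepare several particle dilutions and titrate each with serum from zero to 10%, counting any carried over. Keep the pH below 7.4, since serum and calcium at higher pH can create different aggregates.
2. Measure these and matching diluents with fixed attenuation and measurement position.
3. Divide the large peak's intensity by the free-particle peak's intensity. This ratio should fall as serum per particle rises.
4. Because serum's own scattering also lowers the ratio, compare signal and p24 before and after filtering test aliquots. Dispersed particles should pass through.
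5. Check whether anti-VSV-G antibody and magnetic beads remove the large peak.

If these tests indicate clusters, disperse them before sterilizing, provided your organoids tolerate serum.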